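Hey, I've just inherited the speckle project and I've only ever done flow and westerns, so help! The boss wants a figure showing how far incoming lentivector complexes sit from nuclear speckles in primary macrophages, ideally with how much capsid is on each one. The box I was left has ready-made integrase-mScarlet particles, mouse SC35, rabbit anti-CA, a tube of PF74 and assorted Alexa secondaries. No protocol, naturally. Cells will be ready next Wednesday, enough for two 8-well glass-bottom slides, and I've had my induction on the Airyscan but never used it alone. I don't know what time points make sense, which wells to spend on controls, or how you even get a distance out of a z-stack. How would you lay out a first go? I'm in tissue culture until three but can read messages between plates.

I'd use the first slide to find a workable dose and time, and the second to repeat the best condition and test capsid staining. Stain SC35 with anti-mouse 488 and CA with anti-rabbit 647, leaving red for mScarlet, plus DAPI.

Give four wells a low and a fivefold higher dose (try MOI 1 and 5 if there's a titer), fixed at 6 and 24 hours. Stagger the additions so you fix everything together. Spend the others on no vector with full staining, vector without primaries, and vector plus either 10 µM PF74 or matched DMSO from the start, for 6 hours. PF74 should largely block nuclear entry. Macrophages reverse transcribe slowly, but nuclear import doesn't depend on that finishing.

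Fix in 4% PFA for 15 minutes, permeabilize in 0.5% Triton for 10, and block in 3% BSA for 30. Try primaries at 1:500 overnight at 4°C, then secondaries at 1:1000 for an hour.

Nuclear CA can stain weakly because the host protein CPSF6 masks it. PF74 exposes it but can open capsids and move complexes out of speckles, so measure distances only without PF74. On slide two, compare 15 µM PF74 with DMSO for the last hour, each with and without 10 minutes of ice-cold methanol after fixation, which may also help unmask CA. Check that neither treatment reduces nuclear mScarlet spot counts, and later shorten the pulse as far as staining allows.

Use the 63x oil, sequential channels and the suggested Airyscan sampling, with steps around 0.15 µm. Aim for 20 nuclei per well, chosen by DAPI, at fixed, unsaturated settings. Book a practice session before Wednesday with facility staff, and image 100 nm multicolor beads to check channel alignment.

For distances, Fiji's 3D ImageJ Suite can segment nuclei, speckles and mScarlet spots. Check the voxel size, make a 3D distance map from the speckle mask, and read its value at each nuclear spot's center, with zero meaning inside. Measure background-subtracted CA at the same spots. Compare with random nuclear positions, since speckles are never far away.

For the figure, show an example image, observed versus random distances, and CA intensity with and without PF74. Plot CA against distance only from PF74-free wells, and only if they stain about as brightly as pulsed ones. That intensity is relative, and you'll want three donors for the final version.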